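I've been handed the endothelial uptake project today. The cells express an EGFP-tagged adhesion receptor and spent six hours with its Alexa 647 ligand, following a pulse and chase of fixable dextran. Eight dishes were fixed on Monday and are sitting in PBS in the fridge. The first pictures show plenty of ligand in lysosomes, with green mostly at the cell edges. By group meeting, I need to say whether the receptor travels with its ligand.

I'm tempted to write "recycled", but could I see lysosomal EGFP if it were there? Fixation and days in PBS don't ensure that. Retained acidity might keep it dark, though that's unconfirmed, so I need a direct check.

I'll give four dishes saponin, 0.25 mg/mL in neutral PBS, for 20 minutes at room temperature. Then I'll image all eight identically in PBS and measure green above background in dextran spots.

If it appears, the tag arrived. If not, I'll record "not detected after permeabilization" and try receptor antibody and lysosomal protease inhibitors.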